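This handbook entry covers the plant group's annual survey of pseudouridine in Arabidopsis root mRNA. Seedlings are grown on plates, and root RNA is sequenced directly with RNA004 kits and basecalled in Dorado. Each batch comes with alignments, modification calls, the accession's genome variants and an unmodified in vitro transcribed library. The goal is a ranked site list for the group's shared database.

1. Mask accession variants, which can imitate modification-induced errors.
2. Require 20 or more valid reads to limit sampling noise. Valid reads match the reference and are classified as modified or canonical. Leave C calls out, as they may come from mismapped paralogues.
3. Apply no minimum U-to-C mismatch. This matters most, because RNA004 largely removes that traditional signature, and fully modified positions can look almost error-free.
4. Take the reference 9-mer centred on each site, since the pore model spans nine bases. Measure its false-positive rate in the unmodified library with the same model and thresholds.
5. Subtract that rate from modified/valid reads to remove background. Keep results of 20% or more, ranked highest first.
6. Flag low coverage, low-complexity sequence and putative modifications within five bases, all of which make calls uncertain. Test high-mismatch sites lacking Dorado signal separately.
7. Enter "high confidence" only with independent support, such as root chemical mapping, because repeat runs reproduce systematic errors.
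8. Check important contexts against matched modified and unmodified oligonucleotides. Other laboratories report mixed results, so this behaviour may not hold in ours.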